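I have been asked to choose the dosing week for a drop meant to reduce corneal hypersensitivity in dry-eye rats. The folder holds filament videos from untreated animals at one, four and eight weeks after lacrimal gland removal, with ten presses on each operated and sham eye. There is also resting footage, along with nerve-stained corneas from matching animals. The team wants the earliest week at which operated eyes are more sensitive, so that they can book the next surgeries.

Most people would start by counting the touches that drew any blink and picking the first week that exceeds sham. That could lead me to schedule dosing when the eyes actually respond less to pressure. A week after excision, an eye can stay open under the filament yet blink as it lifts, often enough to push the total above control.

I need to settle blink timing before choosing a date.

First, I will have the files coded, then mark contact and lift-off for every valid press. A fixed interval from contact will not do, since it would take in release blinks whenever the hold was short.

A closure starting between my marks is a pressure blink, even if it dislodges the tip. A new closure just after lift-off is a release blink. Half a second is an untested starting window, so I will settle it on a few coded clips, keeping it short enough that spontaneous blinks seldom enter.

Next I will label each press as pressure only, release only, both or neither. With N valid presses per eye, sensitivity is 100 × (pressure only + both) / N. The release-only score is 100 × release only / N, and adding them gives the combined score. The team gets all three for every week.

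I will check that sham eyes respond about half the time and compare responses with equally long stretches of resting footage. The stained corneas will show whether low pressure scores accompany sparse epithelial nerves, though that cannot prove causation.

Then I will recommend the earliest week when the pressure score convincingly exceeds sham. If a week shows lower pressure scores but higher combined scores, I will describe reduced pressure responses with increased release blinking, whose cause is unknown. Evidence for this reversal is thin, so our own videos must decide the schedule.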